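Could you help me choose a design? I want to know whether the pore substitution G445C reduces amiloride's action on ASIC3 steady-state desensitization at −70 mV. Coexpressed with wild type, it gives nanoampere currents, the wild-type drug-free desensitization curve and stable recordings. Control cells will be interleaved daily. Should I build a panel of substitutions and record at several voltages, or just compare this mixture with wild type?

The shift varies between datasets, but your interleaved controls cover that.

You are reading a drug's action through an altered protein, and one alteration can damage several functions. For that to mislead you, the mutation must disturb the process on which you measure the drug. Extracellular E79A and E423A do: they abolish the shift but move the baseline midpoint themselves. Taking them for binding mutants hides a probable pore contribution, since this shift, unlike amiloride's other gating effects, fades along with block at positive voltage.

Your mixture desensitizes normally without drug, so that second defect is absent. Take the simple comparison. From pH 8, condition for 20 seconds with or without 1 mM amiloride, test at pH 6, and fit with the slope free. A smaller shift in the mixture will mean that the substitution reduces the drug's action.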